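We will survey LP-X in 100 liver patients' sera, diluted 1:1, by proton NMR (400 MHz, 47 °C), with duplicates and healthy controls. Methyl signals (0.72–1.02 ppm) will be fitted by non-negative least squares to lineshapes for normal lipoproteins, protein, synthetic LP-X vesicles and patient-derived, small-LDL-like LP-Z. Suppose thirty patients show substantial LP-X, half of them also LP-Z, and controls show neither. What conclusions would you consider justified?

The fit assigns the methyl envelope to whichever reference shapes are available, so the main question is whether something else in liver patients' sera could be assigned to LP-X. Healthy controls show that normal lipoproteins do not produce false signal, but they cannot test abnormal ones. The most important competitor, however, is the triglyceride-rich, small-LDL-like LP-Z, and it has its own patient-derived lineshape. Fifteen patients showing LP-X without LP-Z also argues against the two being one signal routinely split by the fit. Other unmodelled particles could contribute small apparent amounts, but to produce substantial LP-X they would have to be abundant and closely mimic a phospholipid and free-cholesterol bilayer. Large misassignments would usually leave structured residuals.

Bile acids are another candidate, since they rise in cholestasis and have methyl resonances in or near this window. Even marked elevations are roughly a few tenths of a millimole per litre, whereas substantial LP-X represents several millimoles per litre of lipid. They could disturb borderline values but are unlikely to explain these thirty.

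Synthetic vesicles may also differ from native LP-X in composition and chain mobility, and therefore in signal per unit of cholesterol. They share its basic bilayer structure, though, and measurement at a common temperature limits the mismatch. This bears on absolute concentration much more than on detection.

Provided the fits are good, it is justified to conclude that about 30% of these patients have substantial LP-X by NMR (95% interval roughly 22–40%), that about 15% have both LP-X and LP-Z, and that neither is detectable in the controls. Concentrations should be reported as calibrated against synthetic vesicles, and agarose electrophoresis with filipin staining on a subset would provide independent confirmation. The prevalence applies to this mix of liver diseases, and the survey alone does not establish prognosis or show that one particle gives rise to the other.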